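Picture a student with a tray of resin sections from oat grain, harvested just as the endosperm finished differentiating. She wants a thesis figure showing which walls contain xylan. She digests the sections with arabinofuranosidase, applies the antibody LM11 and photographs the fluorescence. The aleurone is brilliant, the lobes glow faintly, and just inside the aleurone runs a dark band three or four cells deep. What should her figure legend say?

She cannot write it until she has tried alkali. LM11 reports only backbone that it can reach. Her enzyme clips off arabinose but leaves acetyl groups, and those dark layers in oat label strongly after sodium hydroxide, probably because it strips the acetyls away.

So send her back to the bench. She swells fresh sections in 2 M urea for 30 minutes and rinses well in PBS. She tries 0.1 M NaOH for 30 to 60 minutes at room temperature, adjusting toward the gentlest conditions at which signal levels off and sections survive. She washes to neutrality, blocks for 30 minutes in 1% BSA in PBS, and applies LM11 for at least an hour at room temperature, then overnight at 4 °C.

Neighboring sections get enzyme or buffer alone, with identical camera settings. Xylanase should erase the new signal, as should antibody preincubated with wheat arabinoxylan.

Her figure comes from the alkali sections. Her legend should stay modest, though. The evidence is qualitative, and alkali also breaks ferulate esters, so she has not proved acetylation.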